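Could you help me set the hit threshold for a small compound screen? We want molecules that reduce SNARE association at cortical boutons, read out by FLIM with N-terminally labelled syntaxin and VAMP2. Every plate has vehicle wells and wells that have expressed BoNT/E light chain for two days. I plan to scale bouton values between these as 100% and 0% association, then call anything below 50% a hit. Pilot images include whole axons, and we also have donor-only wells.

Change your zero first. Cutting SNAP-25 clears post-fusion complexes and shaft FRET, but syntaxin and VAMP2 stay roughly 16% bound in boutons, probably as binary complexes. Your scale would label nearly half the normal signal as nothing, inflating inhibition almost twofold.

Use donor-only wells for background, calculate (compound − background)/(vehicle − background) at matched acceptor levels, and apply your threshold to that. Keep the light chain wells as a reference for blocked fusion. Check in your pilot that their boutons sit at, or several points above, the vehicle bouton-minus-shaft difference.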